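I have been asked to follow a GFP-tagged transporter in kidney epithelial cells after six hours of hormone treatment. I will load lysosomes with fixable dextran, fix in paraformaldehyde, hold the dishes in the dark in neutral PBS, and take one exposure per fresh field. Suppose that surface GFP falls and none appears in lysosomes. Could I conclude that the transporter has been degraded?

Bleaching is the obvious worry, but dark storage and single exposures make it unlikely. I am less comfortable relying on an external solution to change the inside of a sealed compartment. When an agent cannot get in, whatever it should reveal seems absent. A greasy insecticide can look inert on waxy insects until surfactant is added, probably because too little penetrates without it.

For me, the agent is PBS and the obstacle is the lysosomal membrane. Any surviving acidity would darken GFP, and I would call the transporter destroyed when it had merely moved. I know that saponin can uncover lysosomal receptor-GFP in fixed endothelial cells, though the role of acid is unproven. For my cells, that is a reason to check.

So I must permeabilize before interpreting the loss. I will give duplicate fixed dishes 20 minutes in neutral PBS with or without 0.25 mg/mL saponin, then compare GFP in dextran-positive compartments at the same settings. New signal would mean that the tag was hidden. If none appears, I will try transporter antibodies and lysosomal protease inhibitors before claiming degradation.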